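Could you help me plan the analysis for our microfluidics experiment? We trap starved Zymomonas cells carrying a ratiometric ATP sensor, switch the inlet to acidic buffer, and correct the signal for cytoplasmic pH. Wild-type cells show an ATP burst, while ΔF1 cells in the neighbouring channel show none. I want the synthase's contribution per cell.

Add a ΔFO channel before assigning that burst. Starved ΔF1 cells can lose glycolytic ATP production as well, making their silence ambiguous, whereas ΔFO cells with working metabolism may still respond to acid.

Load every starved strain into three parallel chambers and perfuse acid, unchanged buffer or 5 mM glucose. Calibrate to ATP, then remove each baseline and the buffer-only change. Only a deletion that responds to glucose like wild type qualifies as background. Subtract its mean acid response from wild type's for a tentative estimate, leaving its own burst unassigned. Without a qualifying deletion, give no estimate.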